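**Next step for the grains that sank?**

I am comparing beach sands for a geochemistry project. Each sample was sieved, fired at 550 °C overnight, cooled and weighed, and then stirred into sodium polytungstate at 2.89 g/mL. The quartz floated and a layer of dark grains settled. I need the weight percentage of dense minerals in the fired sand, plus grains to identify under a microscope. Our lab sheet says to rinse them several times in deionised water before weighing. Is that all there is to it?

**Best answer:** Most people would start by rinsing until the salt is gone, and for your samples that is correct.

Rinsing causes trouble when the dense fraction of a soil is destined for a carbon and nitrogen budget. The liquid loads the particles with sodium, and subsequent washes carry off organic matter that should have been counted. In that work, you would dry the pellet unwashed and keep the salt in its mass.

Your sand spent a night at 550 °C, so its organic matter has already burned away. There is none left to mobilise, and you are measuring mineral mass. Leftover polytungstate would inflate that mass and crust over the grains you want to identify.

Go ahead as follows:

1. Remove the floating grains completely, taking care that none stuck to the vessel wall fall into the dense layer.
2. Transfer the sunken grains to a filter fine enough to hold them all. Let the heavy liquid drain, and set it aside for reuse.
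3. Rinse the grains and filter several times with deionised water. Avoid tap water, because its calcium can form an insoluble precipitate with the reagent.
4. Continue until the conductivity of the filtrate is close to that of the rinse water, or until a drop evaporates on a slide without leaving a crust.
5. Flush all the grains into a tared dish, dry to constant mass, cool in a desiccator and weigh.
6. Calculate dense minerals (%) = 100 × clean, dry dense-grain mass / starting fired-sand mass.
7. Rinse, dry and weigh the floating portion too. The two masses should add up to nearly the starting mass. An excess points to remaining salt or moisture, while a shortfall points to lost grains.

You can then mount the clean grains for identification. State the firing temperature with your results, since heating can alter some minerals.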